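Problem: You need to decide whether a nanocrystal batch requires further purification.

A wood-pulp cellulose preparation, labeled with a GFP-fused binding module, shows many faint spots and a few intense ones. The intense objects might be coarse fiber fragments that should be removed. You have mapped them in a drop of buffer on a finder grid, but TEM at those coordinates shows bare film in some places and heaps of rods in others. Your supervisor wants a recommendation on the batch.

Likely cause: The particles rearranged while the grid dried. The heaps may never have existed in suspension, so this grid cannot justify purifying or rejecting anything. Realigning the images, even with fiducial beads, cannot recover particles that traveled separately. Drying before mapping sacrifices much of the fluorescence, and reversing the microscope order exposes the label to beam damage.

Remedy: Start again with the particles held in 1% gelatin, which keeps them dispersed, fluorescent and fixed in position without masking them in TEM.

1. Adjust the sample to 0.002 mg/mL. For a fresh, unlabeled aliquot, incubate with the GFP-fused carbohydrate-binding module at 0.05 mg/mL for 30 minutes at room temperature.
2. Add an equal mass of 2% gelatin solution. Food-grade material is adequate.
3. Incubate for 15 minutes at 45 °C, and bring back to room temperature.
4. Pipette 5 µL onto a Formvar/carbon finder grid and blot after 2 minutes.
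5. Without delay, survey at 10× using a GFP or FITC filter. Capture faint and intense spots with a 40×/0.95 air objective, avoiding the bars and logging landmarks.
6. Allow the grid to dry, then locate the logged spots by TEM. Skip all washes and stains, which could set the particles moving again.

Verification: Adjacent objects should have the same arrangement in both images, and a grid of gelatin alone should show no comparable spots. Lower the concentration if spots merge, and remove more liquid when blotting if rods look indistinct. Experience with this preparation is limited, so make these checks on your own pulp.

Decision: Coarse fragments beneath verified intense spots support further purification, whereas bundles of normal rods point toward a dispersion problem. Confirm sizes on a separate gelatin-free, negatively stained grid, because lengths in gelatin can come out greater.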